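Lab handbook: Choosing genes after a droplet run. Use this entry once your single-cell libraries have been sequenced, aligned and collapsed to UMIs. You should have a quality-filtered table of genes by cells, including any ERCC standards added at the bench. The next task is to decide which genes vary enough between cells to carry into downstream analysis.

1. **Exclude the ERCCs.** Even in cell-free controls they can vary far more than endogenous genes, so a noise curve fitted to them can bury signal.
2. **Sum the endogenous UMIs, N_i, for all n cells.** Unequal depth otherwise masquerades as overdispersion.
3. **Compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1) from each gene's raw counts k_i.** The weighting reflects the greater precision of deeper cells.
4. **Adopt V = M without fitting anything.** Endogenous technical noise is essentially Poisson once depth is handled, and fitting cells would remove real variation.
5. **Rank by V/M and simulate Poisson(N_i × M) repeatedly.** The simulated ratios let you set a false discovery threshold. Favour large effects, since abundant genes may carry slight extra noise.
6. **Plot V against M on log axes.** Results differ among laboratories, so confirm that low-count genes follow the diagonal, and test a uniform RNA solution when possible. Spike-ins above the line do not warrant moving it.

This procedure covers only droplet UMI data and cannot separate biology from variable lysis.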